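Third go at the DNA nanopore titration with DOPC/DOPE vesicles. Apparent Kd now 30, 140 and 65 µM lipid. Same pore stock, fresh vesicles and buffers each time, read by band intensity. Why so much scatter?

My best bet is that the amount of accessible membrane differs between vesicle preps. Your Kd is expressed in nominal lipid, so losses during extrusion and differences in lamellarity feed straight into it. The values sit about twofold either side of 65 µM, which a few modest errors could produce together.

1. Vesicles are the first thing to standardise. Use one chloroform mix, dry under vacuum for at least two hours, freeze-thaw five to ten times and extrude 21 times through 100 nm. Measure the final lipid by Stewart assay or a fluorescent tracer (or phosphate assay in phosphate-free buffer), and check size by DLS. Keep the DOPE fraction exact and replace old stocks, since composition and oxidation affect anchor insertion.
2. Band quantification may be adding as much. Use unsaturated images, subtract local background and normalise the free band to lipid-free lanes on the same gel. Without a plateau, the fitted Kd is poorly constrained, so cover roughly 2 µM to 2 mM.
3. Buffer or incubation may be varying, so make one large batch of buffer. Fix the time and temperature, and compare one and three hours to check equilibration. Magnesium can bridge DNA to these lipids and mimic anchoring, so run an anchor-free pore at your highest lipid concentration. If it shifts, put pores and vesicles in magnesium-free 50 mM HEPES pH 7.6, 500 mM NaCl, and cast and run the gel in magnesium-free 0.5× TAE on ice. Just adding NaCl may fail, since samples meet the running buffer's magnesium in the wells. This doesn't work for every structure, so check by AFM or TEM that yours stays folded, and repeat the control.
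4. The pore stock can change even though it's the same tube, because cholesterol-modified DNA aggregates and sticks to plastic. Look for weaker lipid-free bands or more material in the wells, and use single-use aliquots in low-binding tubes.

Start by refitting the existing data with the same background method and looking at the confidence intervals. If they overlap widely, the runs may not really disagree. Also assay any leftover vesicles and see whether correcting the concentrations pulls the values together.

Then titrate two vesicle preps in duplicate on one day with the same buffer. If duplicates agree but preps differ, it's the vesicles. If duplicates disagree, it's the handling or readout, and I'd move to FRET in solution, since complexes can dissociate during a gel run.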